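How much should I trust the ingredients I never vary? I've been reading about iron-sulfur cluster assembly followed inside a mass spectrometer's spray solution. The customary ammonium acetate gives handsome spectra while slowing the enzymatic reaction, possibly by competing for iron or for a substrate site.

Then there is phosphate in mildly acidic bacterial broth. A strong dose can be harmless alone, yet make organic acids far more inhibitory, perhaps by raising ionic strength. Both helpers are so plentiful that a minor chemical effect can shape the measurement.

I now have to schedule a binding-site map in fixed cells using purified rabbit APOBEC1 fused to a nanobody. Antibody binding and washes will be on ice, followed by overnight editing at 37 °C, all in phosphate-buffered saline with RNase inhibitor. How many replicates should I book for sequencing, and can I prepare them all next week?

The saline runs through my protocol as the acetate and phosphate run through theirs. If it suppresses editing, every replicate will be equally poor, and their agreement could persuade me that the protein binds few RNAs. Additional libraries wouldn't fix that.

Purified rat APOBEC1-nanobody can edit about 25% overnight in low salt, but show nothing by Sanger sequencing at 75 mM NaCl or at 25 °C. Weakened RNA binding might explain the salt effect. Results differ between labs even for the rat enzyme, so for rabbit this is only a suspicion.

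Next week therefore goes to a pilot on test RNA at 20, 50, 75 and 150 mM NaCl, at 37 °C and on ice. If rabbit behaves like rat, I'll keep cold saline as a reversible off switch during binding, rinse twice in cold low-salt buffer, and edit overnight at 37 °C in about 20 mM NaCl. Then I'll book three replicates, plus buffer-only and no-primary controls.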